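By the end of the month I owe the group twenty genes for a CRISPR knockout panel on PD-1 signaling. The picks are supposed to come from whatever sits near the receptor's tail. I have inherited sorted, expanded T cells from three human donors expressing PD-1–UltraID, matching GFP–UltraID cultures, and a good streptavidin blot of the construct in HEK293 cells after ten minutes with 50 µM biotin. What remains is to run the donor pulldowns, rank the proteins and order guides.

A rushed shortlist could send us off knocking out bead contaminants and naturally biotinylated carboxylases. If I copy the HEK293 conditions, the donor cells may not label detectably, yet the mass spectrometer will still return proteins for me to rank. Expanded primary T cells can need around tenfold more biotin and hours of exposure.

So the guide order waits on a labeling check. My default is 500 µM aqueous biotin for 16 hours at 37°C, added to their regular medium. I won't deplete biotin first, since stressed cells could distort the very signaling we care about. That recipe has only narrow support, so I'll try both 50 and 500 µM for both 2 and 16 hours, with unsupplemented, untransduced and GFP fusion samples alongside.

I want the mildest condition where PD-1 gives bands well above the unsupplemented lane and unlike those of GFP, with viability, CD69 and cytokines unaffected. Then I can scale up, washing out free biotin before lysis. I'll choose genes only if known partners such as SHP-2 are enriched, and I'll favor hits that return in a second screen.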